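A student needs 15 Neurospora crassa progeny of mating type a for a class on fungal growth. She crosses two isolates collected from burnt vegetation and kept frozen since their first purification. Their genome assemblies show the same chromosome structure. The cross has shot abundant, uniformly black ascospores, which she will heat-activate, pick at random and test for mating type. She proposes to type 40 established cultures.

**1. How do mating-type counts arise?**
Meiosis makes both types equally, but only surviving spores are counted. A mutagenized or rearranged parent can make one type scarce through linked spore death.

**2. Does that apply here?**
Nothing suggests it. Both parents are untreated wild isolates with matching chromosomes, so she can use p = 0.5 without a pilot.

**3. Are 40 cultures enough?**
Yes. She expects 20 of type a. For about 95% assurance, np − 1.645√(np(1−p)) must reach 15 − 0.5. With n = 40 it is 14.8, so she should proceed.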